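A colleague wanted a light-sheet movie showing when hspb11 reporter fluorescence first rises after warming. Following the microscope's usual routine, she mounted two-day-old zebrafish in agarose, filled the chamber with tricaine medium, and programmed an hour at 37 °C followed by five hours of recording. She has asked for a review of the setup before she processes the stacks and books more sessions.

Fluorescence from this reporter appears to reflect muscle hyperactivity provoked by mild warming, so tricaine during heating will probably leave her movie flat. She should warm the embryos unanesthetized and free to move, confirm extra twitching, and only afterward immobilize and mount them. Since the evidence is narrow, she should first compare heated and unheated embryos, each with and without tricaine during that hour, imaging 4–5 hours later. The ratio of heated to unheated mean brightness should clearly exceed one only without the drug.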